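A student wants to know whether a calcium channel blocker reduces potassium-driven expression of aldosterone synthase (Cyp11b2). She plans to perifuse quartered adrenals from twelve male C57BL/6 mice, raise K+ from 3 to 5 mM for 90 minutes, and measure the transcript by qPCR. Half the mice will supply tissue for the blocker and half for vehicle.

**Where does the signal come from?** One gland receives 5 mM K+ while its partner stays at 3 mM. Their expression ratio measures induction, which is roughly twofold in females.

**What should she change?** She should use females. Male fragments show no detectable induction under these conditions, leaving her blocker nothing to inhibit.

**How can she confirm the setup works?** Evidence on males is limited, so she can pilot each sex with vehicle, expecting about a one-cycle shift in females. She should feed potassium-deficient chow overnight, although that step's necessity is untested.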